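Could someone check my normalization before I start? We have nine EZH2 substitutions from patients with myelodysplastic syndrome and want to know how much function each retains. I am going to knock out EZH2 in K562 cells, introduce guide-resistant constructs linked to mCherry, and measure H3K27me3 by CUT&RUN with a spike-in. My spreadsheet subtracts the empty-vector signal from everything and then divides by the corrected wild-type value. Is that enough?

**Best answer:** Change what you subtract. Your zero should be knockout cells rescued with catalytically dead EZH2.

Removing EZH2 can raise EZH1 protein, and putting EZH2 back lowers it again even if the added protein is inactive. Your vector control may thus keep methylation that the patient variants never benefit from. If it sits a fraction f of the way from dead to wild type, your spreadsheet turns a true activity a into (a − f)/(1 − f). Supposing f were 0.2, a variant with 40% activity would read 25%, and an inactive one would read −25%, which is easily mistaken for a special dominant-negative effect.

1. Make an active-site mutant that spares the binding surfaces, such as Y731F, checking the numbering for your isoform.
2. Run dead, wild type, variants, empty vector and a control guide side by side in bulk cultures.
3. Deliver guide and construct together. Sort for matched mCherry giving near-endogenous EZH2 around day 7, and harvest around day 14.
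4. Verify expression by western and PRC2 assembly by co-immunoprecipitation for all constructs, the dead one included. Blot EZH1 throughout. It should be similar among rescues.
5. Sum spike-in-normalized signal, S, over fixed target regions. Wild-type rescue should resemble the control guide.
6. In each independent replicate, compute 100 × (S_variant − S_dead)/(S_WT − S_dead). Report empty vector separately on that scale to obtain your f.

A variant that is unstable or cannot assemble may leave EZH1 high and look partly active, so flag it and compare it with empty vector. Also, a zero score can reflect lost nucleosome contact despite an intact active site.

The support for this baseline gap is narrow, its size in your cells is unknown, and EZH1's role is inferred from correlation. If your two controls coincide, either can be zero.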